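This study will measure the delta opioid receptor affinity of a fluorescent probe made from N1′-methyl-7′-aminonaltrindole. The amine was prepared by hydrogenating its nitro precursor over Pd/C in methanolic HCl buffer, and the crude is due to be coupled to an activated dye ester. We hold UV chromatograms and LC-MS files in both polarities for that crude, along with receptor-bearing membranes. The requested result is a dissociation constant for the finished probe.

The dissociation constant will be meaningful only if the probe is a single compound, so the analysis begins with the amine. Hydrogenation in HCl can monochlorinate a phenolic morphinan despite the reducing conditions. That byproduct could also accept the dye and bind with a different affinity. Merely confirming the target mass and excluding over-reduction would miss it. Evidence for the reaction is limited and may not extend to this analogue, so we will measure its level directly.

1. We will extract positive-ion traces for the target at m/z 444.23 and the chlorinated amine, 33.96 higher, at 478.19. Assignment will require a coeluting 480.19 signal at roughly one-third the intensity, normally at a different retention time from the target. We will disregard negative mode for this purpose because a chloride adduct of the target mimics the pair.

2. We will also search for nitro precursor at 474.20, hydroxylamine at 460.22 and over-reduced material at 446.24, then estimate proportions from UV areas.

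3. Any chlorinated amine will be removed by preparative HPLC before coupling and examined by proton NMR. A singlet integrating to one proton, replacing the two near 6.6–6.7 ppm, would support substitution on the phenol ring.

4. If separation is poor, we will remake the amine from the nitro free base over Pd/C, with acetic acid replacing HCl. Later batches will use that route.

5. We will couple the verified amine, purify the conjugate, and confirm that neither free dye nor a conjugate 34 Da heavier remains.

6. We will determine the stock concentration and measure equilibrium saturation binding, subtracting the signal obtained with excess unlabeled antagonist. Specific binding will be fitted to B = Bmax × L/(Kd + L), where L is the free probe concentration.

The report will give Kd with its confidence interval and the purity of the batch tested.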